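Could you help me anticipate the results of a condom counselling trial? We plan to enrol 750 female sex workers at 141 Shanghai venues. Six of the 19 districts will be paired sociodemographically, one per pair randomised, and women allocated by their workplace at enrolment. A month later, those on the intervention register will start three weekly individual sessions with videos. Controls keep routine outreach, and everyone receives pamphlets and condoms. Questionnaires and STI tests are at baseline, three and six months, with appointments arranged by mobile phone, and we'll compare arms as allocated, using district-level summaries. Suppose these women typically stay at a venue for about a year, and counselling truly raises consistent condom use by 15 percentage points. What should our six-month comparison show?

Suppose the trial found little benefit despite sound randomisation and testing. One unseen cause could be women changing workplaces and mixing the arms. With stays averaging a year, roughly 40% might move within six months.

Moving, however, rarely changes treatment. Counselling finishes about seven weeks after enrolment, when only roughly 13% would have moved, and many would remain reachable for sessions. Later movers carry their counselling with them. Controls entering an intervention district are not on its register, and many moves will be local or to the 13 non-study districts. Even if every early mover missed counselling entirely, the effect would fall only to about 13 points. Halving it would require far more missed sessions or substantial second-hand teaching. Mobile phone contact also limits losses from moving.

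A likelier route to an inconclusive result is having only three district pairs. A paired analysis has two degrees of freedom, so its 95% interval extends 4.3 standard errors each way.

The six-month comparison should therefore show consistent condom use roughly 13 to 15 points higher with counselling, with little dilution from mobility. The observed estimate may scatter around that expectation, and its interval could include zero despite a real benefit.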